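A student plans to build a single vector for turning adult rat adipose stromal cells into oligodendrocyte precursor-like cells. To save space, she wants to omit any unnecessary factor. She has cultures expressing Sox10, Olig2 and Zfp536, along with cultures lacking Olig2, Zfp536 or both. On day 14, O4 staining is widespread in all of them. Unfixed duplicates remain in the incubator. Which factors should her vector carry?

Every culture contains Sox10, and the only readout is O4 at two weeks.

**1. Does the shared staining show that the partners are dispensable?**

No. Sox10 suffices to make these cells multiply and display O4 without fully converting them. Removing an essential partner can therefore leave O4 staining intact, and she could build a vector that fails.

**2. What should she measure instead?**

She should stain for myelin-associated glycoprotein (MAG), which the starting cells lack and converting cells acquire unusually early. CNPase, O1, MBP and MOG cannot substitute, as they are detectable beforehand. Conversion first shows at three to four weeks, so she should fix duplicates at about weeks four and six. With a threshold from vector-only wells, she then calculates 100 × small, branched MAG-positive cells / intact nuclei over whole wells.

**3. When can she omit a factor?**

She can omit it if the reduced cocktail approaches the full one in this score and in colony counts, while clearly beating Sox10 alone. Because the supporting evidence is from one laboratory, she should confirm axon ensheathment in coculture before cloning.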